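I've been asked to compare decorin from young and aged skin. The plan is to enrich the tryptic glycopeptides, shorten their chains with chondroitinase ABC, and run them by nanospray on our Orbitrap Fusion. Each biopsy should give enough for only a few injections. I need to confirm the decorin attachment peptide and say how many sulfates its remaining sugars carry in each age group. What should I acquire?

I can start with one positive-mode run per biopsy. HCD will identify the peptide, but it strips sulfate extensively, so counting from fragments would shortchange both groups. The precursor is weighed earlier, and source loss is limited for these trimmed chains. I'll match its composition within 10 ppm and subtract any phosphate.

My counts stay minimums until I overlay precursors 79.9568 Da apart. If the lighter form is minor or elutes separately, I'll accept them. Otherwise I'll soften the source, keep those settings if its share falls, and keep my counts if it doesn't change.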